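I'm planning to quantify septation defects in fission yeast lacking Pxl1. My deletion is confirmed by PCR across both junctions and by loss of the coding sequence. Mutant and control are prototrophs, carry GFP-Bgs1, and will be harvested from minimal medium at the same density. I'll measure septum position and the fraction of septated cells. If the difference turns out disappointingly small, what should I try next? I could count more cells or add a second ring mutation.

Most people would first ask whether the gene is really gone, but your PCR checks settle that. I would look at the fact that a working part of the machinery is present as a fusion. Extra bulk can block a protein's contacts or make new ones, so a weak result may belong to the construct. Biochemists see this with two bacterial shell proteins whose association looks feeble when both are tagged at the C-terminus, probably partly because one gets clipped.

Your fusion is on the enzyme that makes the primary septum, and rings without Pxl1 slide until that septum appears. A change that favours the mutant would shrink your difference. More cells would only measure the shrunken value precisely, and a second mutation would answer another question.

GFP-Bgs1 is in fact known to suppress pxl1Δ sliding and septation defects in part, though how it does so is unproven. Your next step should be to obtain both genotypes with native Bgs1 and stain them with Calcofluor White beside the tagged pair. Expect about 30% of untagged mutant septa to be displaced by over 10% of cell length, and nearly half the cells to be septated. Use the untagged comparison to state Pxl1's contribution.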